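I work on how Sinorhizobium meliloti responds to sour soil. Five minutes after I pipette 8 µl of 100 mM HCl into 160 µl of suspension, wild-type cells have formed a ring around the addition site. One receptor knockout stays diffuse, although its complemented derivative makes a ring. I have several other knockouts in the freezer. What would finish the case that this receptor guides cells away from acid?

That dose, nearly 5 mM once mixed, may acidify the whole suspension, so your ringless mutant might still avoid acid normally. Complementation cannot distinguish failed steering from altered behavior at low background pH, and neither can salt or buffer controls.

Instead, release 25–100 mM HCl from a microinjection needle at about 0.4 picoliters per minute, keeping bulk pH constant. Film the first 10–30 seconds and compare nearby swimmer counts with their preinsertion baseline. Include wild type, a motile nonchemotactic strain and combined knockouts, because overlapping receptors can conceal each other's contribution.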